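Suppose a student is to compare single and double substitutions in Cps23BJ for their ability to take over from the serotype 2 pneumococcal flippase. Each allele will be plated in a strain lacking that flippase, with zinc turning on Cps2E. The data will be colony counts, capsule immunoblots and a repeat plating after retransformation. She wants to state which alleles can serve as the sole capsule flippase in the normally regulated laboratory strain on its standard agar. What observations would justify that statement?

Start with how a colony arises. Flippase loss is lethal only if precursor enters the pathway. A survivor may therefore have stopped entry, acquired some other helpful mutation, or gained enough flipping from its allele. The blot removes the first class and retransformation removes the second.

What remains is "enough flipping", which depends on conditions. As a likely, though unproven, picture, let S be precursor supply and F be flipping capacity, with growth requiring F ≥ S. Her plates establish

F(selection) ≥ S(selection),

whereas her statement requires

F(intended) ≥ S(intended).

The first does not imply the second, however often it is repeated. In practice, about two in three Cps23BJ variants that rescue with zinc-induced Cps2E fail with native control.

Nearly normal capsule with the native flippase cannot bridge the gap, because it says nothing about a variant's F. Nor can extra zinc, because metals and flippase expression may differ between the settings as well as supply. A yield cutoff also fails, since Cps29J makes under half the normal capsule, like these variants, yet permits impaired growth with native entry.

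The second condition must therefore be observed directly, and each step follows from that need.

1. To obtain the right supply, use a strain with native Cps2E control.
2. To build even the failing strains, provide an inducible native flippase and keep it on during construction.
3. To obtain the right expression, put each allele at the native flippase locus.
4. To reveal dependence on the allele, spot serial dilutions on the standard agar with and without inducer, beside native flippase and unmutated Cps23BJ controls.
5. To eliminate any contribution from leakage, delete the inducible copy from uninduced growers, then verify growth and capsule.

She should make her statement for alleles that complete step 5, and credit the others with rescue under the selection conditions alone.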